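A few hours with a drug that degrades the cofactors CBP and p300 can leave cells with extra protein from an inducible gene. If each molecule now binds chromosomes less well, total binding may look unchanged. In general, a signal that is the product of two factors cannot tell us which one a treatment has moved.

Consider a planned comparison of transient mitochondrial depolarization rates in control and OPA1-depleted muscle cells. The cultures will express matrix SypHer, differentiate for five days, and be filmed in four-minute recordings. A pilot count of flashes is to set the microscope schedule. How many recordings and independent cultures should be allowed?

This count is also a product, and depletion could affect either factor. Depolarization frequency, like binding strength, is the quantity sought. Coupling, the fraction of depolarizations that give a pH flash, multiplies it as protein abundance does.

In fibroblasts, OPA1 loss can all but eliminate coupling without slowing depolarization. Not all laboratories agree, and in muscle it must be checked. For illustration, one depolarization per minute at 5% coupling gives one flash in twenty minutes. The pilot would demand twenty times too much imaging, and suggest a defect in initiation where none existed.

Coupling has no inducer dose by which to equalize it, so it must be measured. Run the pilot with the voltage dye TMRM, titrated for these cells, and SypHer together, at one frame per second or faster. Count events in TMRM and budget for 60–200 per condition across at least three experiments. At one per cell per minute, ten single-cell recordings from each of three cultures would supply about 120. Keep both channels throughout, and report frequency and coupling separately.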